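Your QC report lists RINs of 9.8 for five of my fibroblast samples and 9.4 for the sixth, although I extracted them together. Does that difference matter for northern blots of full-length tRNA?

No, that difference doesn't matter. RINs of 9.4 and 9.8 both indicate essentially intact RNA, and a gap of 0.4 can come from small differences in handling, concentration or the electrophoresis run, even among samples extracted together. RIN also mostly reflects the condition of the large ribosomal RNAs, which show degradation well before compact, heavily modified tRNAs do. Use all six samples.

For the blot, load equal amounts, typically 1 to 5 µg of total RNA per lane, on a 10% polyacrylamide gel with 7 to 8 M urea. Since RIN says little about small RNA recovery, stain the gel before transfer to confirm that the tRNA and 5S bands are even, then reprobe for 5S or U6 to normalise.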